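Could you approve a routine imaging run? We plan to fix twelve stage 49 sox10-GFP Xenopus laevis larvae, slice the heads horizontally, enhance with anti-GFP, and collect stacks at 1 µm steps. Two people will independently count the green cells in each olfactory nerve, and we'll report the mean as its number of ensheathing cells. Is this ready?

Your last step turns "labelled cells" into "all cells of this type" with nothing independent to connect them. If a label reaches only some of its intended targets, or different cells altogether, careful counting simply reproduces the error.

Your two counters could agree perfectly on a severe underestimate. For unknown reasons, sox10-GFP can mark only a few round, mainly superficial cells in this nerve, despite enhancement. Their identity is unsettled, while the fusiform cells enclosing the axon bundles, about 300 per nerve, show up with vimentin.

Not every lab gets the same result, so test your line before committing all twelve. Fix for an hour, cut 300 µm slices, and add vimentin antibody at 1:250 for two nights at 4°C, with a nuclear stain. Count fusiform, vimentin-positive cells at every depth as putative ensheathing cells, and list the green ones separately as "sox10-GFP-positive cells".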